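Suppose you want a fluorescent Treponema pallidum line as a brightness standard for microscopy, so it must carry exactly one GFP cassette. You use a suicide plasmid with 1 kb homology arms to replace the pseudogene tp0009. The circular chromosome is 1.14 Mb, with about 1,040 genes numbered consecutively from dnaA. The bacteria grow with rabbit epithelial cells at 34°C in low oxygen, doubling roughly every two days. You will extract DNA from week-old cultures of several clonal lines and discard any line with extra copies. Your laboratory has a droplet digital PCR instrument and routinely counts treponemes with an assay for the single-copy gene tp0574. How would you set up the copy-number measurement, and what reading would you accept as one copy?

The convenient design is a duplex assay for GFP and tp0574, accepting a ratio near one. Both targets would occur once per finished chromosome, and measuring them together cancels differences in DNA input. Rabbit DNA should contribute to neither.

How could that design reject a correct clone? Look at the positions. With numbering starting at dnaA, tp0009 lies very close to the expected replication origin, whereas tp0574 is roughly halfway around the circle, near the terminus. A replicating chromosome copies your cassette early and the reference late. A true single insertion could therefore read well above one, approaching two if most chromosomes are partway through replication.

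It is tempting to dismiss this because the organism doubles so slowly. But the bias depends on the fraction of the cycle spent replicating, and a two-day doubling time does not tell you that fraction. The forks may be slow too, and week-old cultures may still be growing. Since you will discard lines on this reading, the risk matters. A reference beside the insertion removes it, because both targets are copied at almost the same time.

Leftover suicide plasmid could also inflate GFP counts, but it cannot replicate and should be greatly diluted by cloning and passage. Integration of the whole plasmid could duplicate the homology arms, which is a reason to place the reference outside them. Tandem cassettes could mislead in the opposite direction, because linked copies enter one droplet and count as one.

I would run duplex droplet digital PCR for GFP against dnaA, accepting a ratio of about 0.8 to 1.2 as one copy and expecting about two for a duplication. As precautions, digest the DNA with an enzyme that separates possible tandem cassettes without cutting either amplicon, and repeat any intermediate reading on a fresh extract before discarding that line. I am confident that this ratio will report cassette number reliably. How far tp0574 would have skewed it is uncertain, so keep that assay for counting treponemes.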